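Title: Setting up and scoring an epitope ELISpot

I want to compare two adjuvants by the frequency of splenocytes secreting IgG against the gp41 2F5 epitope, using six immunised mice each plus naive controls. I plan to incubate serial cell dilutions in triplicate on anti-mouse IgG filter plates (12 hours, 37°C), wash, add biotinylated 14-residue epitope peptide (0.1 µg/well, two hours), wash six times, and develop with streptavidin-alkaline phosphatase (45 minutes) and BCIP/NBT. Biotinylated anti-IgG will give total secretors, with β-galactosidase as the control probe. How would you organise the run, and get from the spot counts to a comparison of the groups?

I start with what makes a spot: one cell's IgG, captured locally, holding enough biotinylated peptide to recruit enzyme. Other cells' antibodies mostly occupy their own patches, so they should hide little unless wells are crowded.

Could the short peptide bind too weakly? The 2F5 epitope is linear and fits within 14 residues. Assuming 100 µl, I have roughly 0.5 µM peptide, enough to load reasonably good antibodies. Weak binders will lose some during washing, although dense antibody favours rebinding and a faint spot still counts. To reverse the comparison, one adjuvant would need to produce substantially more cells below that threshold. I expect a modest, largely shared undercount, and would describe the result as detectable epitope-specific secretors.

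Sticky antibodies or endogenous phosphatase could also give spots. Without a specific response, peptide wells would resemble β-galactosidase wells and naive mice, so my controls cover this.

I would run the plan as written, with washed, viability-counted cells, both groups on each undisturbed plate, biotinylated β-galactosidase and cell-free blanks. I would dilute from roughly 500,000 cells per well for peptide and control probes, and from 100,000 for total IgG, keeping washes and development identical. Using dilutions where counts scale with input, I would average triplicates, subtract matched β-galactosidase counts and convert to spots per million splenocytes. Dividing by total IgG secretors per million gives the epitope-specific fraction. I would then compare the six mouse values per adjuvant, reporting fold differences with confidence intervals for both measures.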